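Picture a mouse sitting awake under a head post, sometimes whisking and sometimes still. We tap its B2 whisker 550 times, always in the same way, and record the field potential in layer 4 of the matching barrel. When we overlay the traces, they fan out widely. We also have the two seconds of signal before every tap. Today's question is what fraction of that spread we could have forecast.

Your answer depends heavily on how you measure synchronization. Tradition divides 1–5 Hz power by 1–50 Hz power, a recipe from anesthetized cortex that overlooks faster differences between waking states. Let each recording choose its numerator instead. Scan lower bounds from 1 Hz and upper bounds from 5 through at least 40 Hz, cross-validate each alongside onset voltage, and score the best on fresh trials. Expect it to extend to somewhere near 30 Hz and to explain roughly one and a half times as much variance. More electrodes are unlikely to add anything.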